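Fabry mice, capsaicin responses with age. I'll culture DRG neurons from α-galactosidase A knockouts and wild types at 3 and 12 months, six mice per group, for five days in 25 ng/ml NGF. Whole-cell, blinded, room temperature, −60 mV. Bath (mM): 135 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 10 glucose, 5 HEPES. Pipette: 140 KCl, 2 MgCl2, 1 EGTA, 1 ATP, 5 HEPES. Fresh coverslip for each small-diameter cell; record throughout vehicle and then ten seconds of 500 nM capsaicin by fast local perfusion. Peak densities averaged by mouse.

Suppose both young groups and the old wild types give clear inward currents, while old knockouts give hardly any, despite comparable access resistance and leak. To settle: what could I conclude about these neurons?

I could conclude that small DRG neurons cultured from knockouts lose most of their response to 500 nM capsaicin between 3 and 12 months, consistent with an age-dependent loss of functional TRPV1 at the membrane.

The old wild types show that age alone does not do this, and the young knockouts show that these neurons can respond despite lacking the enzyme. Comparable access and leak argue against poor recordings, and blinding and averaging by mouse make the comparison sound.

Could the 1.8 mM calcium be desensitising TRPV1 and hiding the current? That would require the channels to be desensitised before I measured them, or faster than the peak could develop. Each cell comes from a fresh coverslip and sees capsaicin once, so there is no earlier dose to cause tachyphylaxis. Acute desensitisation follows calcium entry through opened channels and takes seconds, so with fast perfusion and continuous recording I would still catch the peak. The other three groups also give clear currents in the same bath. Calcium does not explain the loss, and the solutions can stay as they are.

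The result would not distinguish fewer surface channels, lower capsaicin sensitivity or fewer TRPV1-expressing cells among those surviving. I would report it as a marked reduction in capsaicin-evoked current density in small DRG neurons from 12-month-old knockouts after five days in culture with NGF.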